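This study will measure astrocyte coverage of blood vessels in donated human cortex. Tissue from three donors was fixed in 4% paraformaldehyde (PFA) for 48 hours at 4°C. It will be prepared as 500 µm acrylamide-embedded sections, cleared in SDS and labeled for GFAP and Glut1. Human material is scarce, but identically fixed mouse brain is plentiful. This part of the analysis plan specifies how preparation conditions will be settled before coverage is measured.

The principal decision is time in SDS, which will rest on how deeply each antibody labels. At this thickness, in the bath below, expect the best labeling after one to two days and a shorter reach by three, probably because epitopes are damaged. Waiting for transparency could therefore make deep vessels appear bare while the surface looks convincing.

1. Sections from three mice will stand in for donor tissue and be prepared identically. The reference gel will be 4% acrylamide without added PFA.
2. Reference sections will spend 48 hours at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. They will be washed for a day in PBS with 0.2% Triton X-100, then heated in that buffer at 50°C for one hour.
3. Matched sections will receive one or three days of clearing. Gel PFA, heating and staining temperature will also be varied, one at a time. PFA in the gel is expected to impair both markers.
4. Screening stains will last 18–24 hours at 5 µg/mL, preferably with directly conjugated antibodies. Room temperature will be the reference. Complete stacks will be acquired at fixed settings.
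5. For every segmented plane, we will compute corrected signal = mean intensity within the mask − mean intensity outside it.
6. Conditions will be ranked by the depth at which corrected signal drops to half its peak, together with brightness. A dim, flat profile may reflect lost epitopes and reduced antibody depletion. Stained area will be compared only where a marker is evenly distributed.
7. Helpful changes will be combined provided neither marker suffers substantially. If their needs conflict, separate staining may be necessary.

These timings rest on few antibodies, and findings differ between laboratories. We will therefore confirm specificity and central labeling in human sections stained for three days. Any long-fixed donor tissue added later will need its own clearing series.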